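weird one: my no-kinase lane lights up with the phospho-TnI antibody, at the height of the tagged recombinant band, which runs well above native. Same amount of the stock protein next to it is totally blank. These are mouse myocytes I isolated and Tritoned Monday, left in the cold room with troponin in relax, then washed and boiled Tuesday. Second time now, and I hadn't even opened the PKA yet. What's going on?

Most likely a kinase left in your myocytes phosphorylated the recombinant TnI overnight. Triton doesn't remove all myofilament-associated kinase activity, and relax supplies MgATP for hours, even in the cold. The band height and blank stock both argue that your protein was modified during the incubation.

Less likely are kinase contamination of a shared solution, or a cross-reacting myocyte protein at that height. One blot separates these. Run myocytes without added troponin, troponin left overnight in relax alone, and exchanges with and without ATP. A band in myocytes alone means cross-reactivity, one in troponin alone implicates the solution, and one needing cells, troponin and ATP means endogenous kinase. Include fully PKA-phosphorylated troponin as a standard, and run Phos-tag too, because a bright antibody signal can represent only a few percent of the protein.

If it's substantial, dephosphorylate after exchange, just before measuring. Wash out ATP and EGTA, give 3,000 units/ml lambda phosphatase in EGTA-free rigor buffer with 1 mM MnCl2 for an hour at room temperature, then wash well in relax and recheck by Phos-tag. This also strips native TnI and other myofilament proteins.

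If you need their phosphorylation kept, skin with 1% Triton, wash thoroughly, and try exchanging in ATP-free rigor buffer, washing out ATP in the cold with EGTA present. Remove free troponin before returning to relax. If the cells tolerate rigor poorly, shorten the exchange and add PKI peptide at about 10 µM, or try 1 µM staurosporine if PKI fails, since the kinase may not be PKA. Either can carry over, so wash well and confirm that your deliberate PKA treatment still works.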